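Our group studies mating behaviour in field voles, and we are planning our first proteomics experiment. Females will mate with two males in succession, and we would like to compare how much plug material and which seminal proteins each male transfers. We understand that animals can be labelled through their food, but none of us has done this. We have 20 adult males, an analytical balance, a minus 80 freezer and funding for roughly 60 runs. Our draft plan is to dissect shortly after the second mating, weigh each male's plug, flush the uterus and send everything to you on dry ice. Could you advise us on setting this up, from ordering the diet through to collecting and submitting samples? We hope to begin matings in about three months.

Measure each male's plug mass in a separate single mating, after at least a week's rest. In bank voles, and possibly yours, the first plug is usually dislodged, and even when two pieces separate cleanly, the cervical one can contain both males' material.

For double matings, label half your males and pair each with an unlabelled rival. I'd use feed with half its lysine as carbon-13 lysine (Lys6), ordered now with a matching unlabelled diet, as delivery can take weeks. Budget roughly 5 to 8 g per vole daily, plus wastage. These are mouse diets, so ask about extra fibre, introduce them gradually and monitor weight. Hay and greens dilute the label. Nitrogen-15 feed is an alternative if cheaper, but complicates analysis.

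Allow six to eight weeks of feeding, with a few early matings to clear stored secretions. Send us a pilot plug around week four to check progress towards 50% heavy lysine.

Have the labelled male mate first in half the trials, keeping rest periods and ejaculation numbers constant. Female proteins are also unlabelled, so include unmated females and single matings. Eight double matings, each with two to four plug samples and a flush, take up to 40 runs, leaving 20 for pilots and controls.

Dissect at a fixed time, ideally within 30 minutes, and search the cage for dislodged plugs. Record each piece's position and mass immediately. Sample both ends of intact plugs and both halves of separate pieces. For mixed plugs, record individual males' masses as missing, since composition varies along the plug and local isotope ratios won't reliably scale up. Flush with a fixed volume, around 200 µl of cold PBS with protease inhibitors, spin out the sperm, and freeze supernatant, pellet and each plug sample separately at minus 80. Ship on dry ice with a sheet giving male identities, label, order, timings, positions and weights.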